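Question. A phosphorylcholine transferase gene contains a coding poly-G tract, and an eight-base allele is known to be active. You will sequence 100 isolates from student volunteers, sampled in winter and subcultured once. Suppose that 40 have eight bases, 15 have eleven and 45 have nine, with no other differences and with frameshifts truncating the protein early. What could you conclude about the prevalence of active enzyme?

Model answer. The evidence concerns an intermediate requirement, whereas the conclusion concerns the final function. Such evidence overstates success whenever a harder requirement remains. Hormone-deficient fly larvae, for instance, can moult once on extra cholesterol, probably through residual enzyme activity, and then stall, so one moult exaggerates their rescue.

Here the easy requirement is full-length translation and the harder one is catalysis. Reporting all 55 in-frame isolates as active could overcount by 15.

Three extra bases change the protein, and one added glycine leaves at least one transferase without detectable product, although nobody knows why. The predicted prevalence is therefore 40–55%, with the eleven-base isolates listed as unresolved. To narrow it, assay the modification in several of them alongside eight-base and nine-base controls. Confirm the tract length and the presence of the acceptor protein in those cultures. Call eleven ON if product is consistently present, and OFF if it is consistently undetectable.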